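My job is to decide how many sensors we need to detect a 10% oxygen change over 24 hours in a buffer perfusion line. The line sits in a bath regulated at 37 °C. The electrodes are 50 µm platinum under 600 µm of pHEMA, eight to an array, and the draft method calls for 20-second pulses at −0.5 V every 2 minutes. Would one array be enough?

Overnight temperature swings would be most people's first concern, but the bath takes care of those.

I'm more interested in the fact that every sensor gets exercised 720 times. Averaging helps with independent errors. If the act of reading nudges each instrument the same way, and the nudges last, more instruments merely give me a more precise wrong answer.

With these electrodes, such a schedule pushes the current up by around two-thirds in a day. The reason isn't settled, though chemical alteration of the gel is a candidate. A real 10% fall would come out as a large rise. The sensors also drift apart, so one shared correction would serve poorly.

I have to cap the pulses before counting replicates, because time for oxygen recovery doesn't buy stability. Hourly reading means 24 pulses, with about 3% drift and roughly 2% spread between sensors. Those figures are thinly supported, so I'll first run at least three sensors hourly for a full day in air-saturated, protein-free buffer at 37 °C, and use their drift and spread in the sample-size calculation. If they come out near those values, one array read hourly should be enough.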